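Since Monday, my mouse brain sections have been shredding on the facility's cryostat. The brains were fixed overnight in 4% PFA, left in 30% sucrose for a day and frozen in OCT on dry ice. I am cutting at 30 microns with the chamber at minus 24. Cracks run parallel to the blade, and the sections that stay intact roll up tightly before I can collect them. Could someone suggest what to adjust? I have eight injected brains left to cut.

Your blocks are most likely too cold, which causes both parallel cracks and tight curling. Try these in order on spare tissue:

1. Warm the chamber and specimen head to about minus 18 to 20, and equilibrate the block for 30 to 60 minutes. If briefly warming its face with a gloved thumb improves the next section, temperature is the cause.
2. Fit a fresh blade, tighten the clamps and realign the anti-roll plate. Ask whether anyone changed the blade angle on Monday.
3. Leave any unfrozen brains in sucrose until they sink, usually two to three days. If frozen ones still shred while someone else's block cuts well, thaw one in 30% sucrose, let it sink and refreeze.

Keep the rolled sections, since they often unfurl in PBS for free-floating staining.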